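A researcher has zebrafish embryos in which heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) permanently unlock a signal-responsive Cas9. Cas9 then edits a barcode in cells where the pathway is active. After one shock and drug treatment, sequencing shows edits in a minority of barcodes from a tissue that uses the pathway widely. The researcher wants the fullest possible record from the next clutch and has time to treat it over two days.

**1. Would two additional, well-separated shocks be enough?**

They probably would not. Permanent excision suggests that a few shocks should add up quickly, yet three distant shocks tend to look much like one, which edits around a fifth of brain barcodes. The likely reason is that CreERT2 is available only briefly after each shock. Frequent mild pulses, with the drug always present, give cells many chances to recombine and can yield roughly four fifths edited with no obvious survival cost.

**2. How should the next clutch be treated?**

Begin at 8 hours post-fertilization (hpf) with 35 minutes at 37°C, followed by a night in 10 µM 4-OHT at 28.5°C. At 24 hpf, distribute barcode carriers one per PCR tube in 100 µl of embryo medium containing 10 µM 4-OHT.

The essential step is 16 thermocycler repeats of 25 minutes at 37°C and 45 minutes at 28.5°C, lasting about 19 hours. Leave the lid heater off and renew the drug after the fourth repeat.

Near 48 hpf, return the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C. Wash them and raise those showing the Cas9 fluorescent marker, if the line has one.

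**3. What must be checked before relying on the result?**

The schedule has thin support from one transgenic system, so test it locally. On day three, amplify head barcodes, look for shifted bands and quantify by sequencing. Include single-shock siblings and siblings cycled without drug, which should remain unedited. Count survivors through day six, and test specificity by inhibiting the pathway throughout induction.

Cycling favors deletions across several targets, so expect perhaps a fifth of barcodes to be too short to map. Keep short products and report that fraction separately. Matching edits can arise independently and do not prove shared ancestry. For sparse labels or smaller deletions, choose one pulse.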